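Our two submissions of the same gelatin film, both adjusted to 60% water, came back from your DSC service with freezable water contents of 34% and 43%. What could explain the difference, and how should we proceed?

The likeliest explanation is that the portions sealed in the pans had different water contents. Gelatin holds a roughly fixed amount of nonfreezing water per gram of solid, so any gain or loss shows up in the freezable part. If your figures are per total sample mass, they imply 0.65 and 0.43 g of nonfreezing water per gram of gelatin. The second is more typical, so I'd question the 34% first. A piece that had dried to about 54% water would explain it, and a few milligrams of wet film can lose that much within minutes on the bench. Uneven hydration or surface droplets would also cause scatter.

Next I'd check the calculation. The melting peak is broad, and its area depends on the baseline, the integration limits and whether any crystallisation exotherm during heating was subtracted. Both reports must also use the same mass basis and melting enthalpy. Third comes history: a shorter or warmer freezing step can leave less ice, while differences in gel maturation usually have a smaller effect.

Please send us both report numbers and ask for the raw traces to be overlaid and reintegrated identically, with the methods and pan weights compared. If the pans were kept and have held their weight, piercing and drying them to constant mass at 105 °C gives their actual water contents. If nonfreezing water per gram of dry gelatin then agrees, the difference was moisture.

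Otherwise, resubmit both for a single session, with three pans each. Equilibrate the hydrated films together for 24 to 48 hours in the fridge, in small airtight containers, and let them reach room temperature before opening. Better still, have dry film and water weighed directly into hermetic pans and equilibrated sealed. Request cooling to −50 °C, a 15 minute hold and heating at 2 °C/min, followed by dry mass determination. Replicates should agree within about two percentage points. Until then, don't average the results or treat them as a real material difference.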